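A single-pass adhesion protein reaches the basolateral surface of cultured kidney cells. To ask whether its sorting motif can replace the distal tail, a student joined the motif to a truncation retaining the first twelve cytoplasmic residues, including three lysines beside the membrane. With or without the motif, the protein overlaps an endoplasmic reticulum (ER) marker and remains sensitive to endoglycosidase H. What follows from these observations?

Surface delivery requires membrane seating, folding, ER exit and sorting, so an early failure hides every later step. Basic residues help seat a helix's cytoplasmic end. A cut that removes them can therefore mask a working motif, and would call for restoring them with and without it.

Here all three lysines remain, so that explanation drops out and the ordinary reading follows. The motif is insufficient for delivery in this construct, although its sorting activity after ER exit remains untested. Add back distal tail segments separately to locate what folding or export requires.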